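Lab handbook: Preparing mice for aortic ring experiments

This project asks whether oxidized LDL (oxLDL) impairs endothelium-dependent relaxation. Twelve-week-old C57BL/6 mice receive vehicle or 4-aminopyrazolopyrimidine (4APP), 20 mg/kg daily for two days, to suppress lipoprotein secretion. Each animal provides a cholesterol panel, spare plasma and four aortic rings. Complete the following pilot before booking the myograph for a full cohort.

1. Add EDTA and antioxidants at collection, because LDL keeps oxidizing in the tube.
2. Read cholesterol only as evidence of drug action. Halving LDL can nearly double oxidation of the remainder, leaving oxLDL near 100% of vehicle. Unchanged relaxation would then tell you nothing about oxLDL.
3. Dot blot equal plasma volumes with E06, which binds oxidized phospholipids, and anti-apoB, including native and oxidized LDL standards. **Proceed only if oxLDL per mL falls beyond assay imprecision and vehicle variation.** Record E06/apoB separately, since it describes oxidation per particle.
4. Verify independently by measuring hydroperoxides in gel-filtered LDL at equal protein concentrations. Multiply relative oxidation by relative LDL concentration to estimate the total.
5. If oxLDL persists, reduce oxidation too, for example with Nox2-deficient mice. Give each genotype vehicle controls, because losing this oxidase has its own effects.
6. Test specificity by adding back oxidized or verified native LDL at matched apoB. Only oxLDL should restore impairment.

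Support is limited to brief dosing, without vascular testing, so repeat this pilot whenever the regimen changes.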